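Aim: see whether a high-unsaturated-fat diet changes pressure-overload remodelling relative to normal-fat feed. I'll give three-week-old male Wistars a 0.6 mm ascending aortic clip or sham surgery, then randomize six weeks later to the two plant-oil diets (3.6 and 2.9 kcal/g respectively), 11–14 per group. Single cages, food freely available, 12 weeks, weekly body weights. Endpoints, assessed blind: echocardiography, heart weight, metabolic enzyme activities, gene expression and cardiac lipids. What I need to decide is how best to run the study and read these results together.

My first thought is whether free feeding turns this into a comparison of calories. The high-fat feed is 24% denser, so eating equal weights would give a substantial surplus. But the familiar high-fat obesity method was built on susceptible rodents eating palatable, often lard-rich and sweetened diets of roughly 4.5 to 5.2 kcal/g, and it relies on overriding appetite regulation. A plant-oil feed at 3.6 kcal/g is much milder. These rats need only eat about 19% less by weight to compensate, which is well within their ability. I expect similar energy intakes, and a surplus large enough to drive remodelling should show in the weekly weights.

I also wonder about the clip, which relies on a young animal growing into a fixed constriction. Different growth could mean different loads. However, the stenosis develops for six weeks before randomization, and with similar later growth any difference should be small.

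I would run it as planned, without pair-feeding. Single cages make it easy to weigh food and report calories, and echocardiography before allocation would confirm comparable stenosis. I would express heart weight against tibia length and test the surgery-by-diet interaction for each endpoint. Clipping should produce hypertrophy, fetal gene expression and a shift away from fatty acid oxidation. If diet changes structure or function more in clipped rats than in shams, I would read that as diet composition modifying remodelling, with the enzymes, transcripts and lipids suggesting how. If only those metabolic measures move, I would conclude that the diet altered cardiac metabolism without detectably changing remodelling.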